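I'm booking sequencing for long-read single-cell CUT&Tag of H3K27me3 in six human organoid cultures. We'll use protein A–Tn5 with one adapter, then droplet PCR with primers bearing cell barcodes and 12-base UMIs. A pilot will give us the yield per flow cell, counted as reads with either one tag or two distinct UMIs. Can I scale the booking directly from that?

Your definition of yield supposes that a molecule labelled twice was labelled independently each time. That can fail whenever a strand's ends are complementary, because one end can bend round and be extended along the other.

With one adapter, your strands allow this, and an untagged 3′ end probably copies its own strand's barcode and UMI. Your count leaves those reads out. You could miss about half the usable yield and book twice the flow cells you need.

Expect most dual-barcode reads to have the same UMI at both ends. They are ordinary products, and the second copy helps to correct sequencing errors. The share is about 80% on one platform, but primer concentration, fragment length and cycling may move it, so run the pilot under your final conditions. Put both tags in the same orientation, set aside irreconcilable cell barcodes, and count matched, unmatched and single-barcode reads together. Then deduplicate by cell barcode and insertion coordinates, and base the booking on how unique fragments per cell rise with depth.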